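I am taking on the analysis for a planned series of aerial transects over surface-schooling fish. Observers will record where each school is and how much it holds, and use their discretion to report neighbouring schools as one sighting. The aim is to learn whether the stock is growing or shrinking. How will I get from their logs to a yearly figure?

A hurried estimate could overstate biomass by treating every drop in sightings as missed fish. With juvenile southern bluefin, sightings get fewer and larger away from the line, yet overall schools and biomass change little.

I will therefore graph those two totals in equal distance bands, resampling transects for intervals, before fitting any curve. If they sink, I will narrow the range or model detection. If they clearly hold up while sightings decline, I will try a strip over that range and report biomass divided by strip area as a relative index.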